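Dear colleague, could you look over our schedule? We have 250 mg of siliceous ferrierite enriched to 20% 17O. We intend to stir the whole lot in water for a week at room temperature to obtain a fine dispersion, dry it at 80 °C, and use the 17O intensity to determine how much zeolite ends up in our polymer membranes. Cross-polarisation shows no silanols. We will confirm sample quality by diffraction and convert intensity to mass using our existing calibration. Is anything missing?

Your calibration may not survive the dispersion step. Liquid water exchanges oxygen with siliceous zeolites even when they are hydrophobic and show no silanols, and diffraction can look unchanged afterwards. You would mistake lost label for missing zeolite.

Develop the dispersion with unlabelled ferrierite and keep the enriched stock dry. If water proves essential, put a small labelled portion through identical stirring, timing and drying.

Plan with f = (x − x0)/(xw − x0), where x0, x and xw are the 17O fractions of the starting solid, treated solid and excess water. For FER, allow roughly a tenth in a week. Your 20% would become about 18%, loadings would read a tenth low, and scans would rise by 1/(1 − f)², or about a quarter. This guide is inferred from limited uptake data, so check your batch.

Compare mass-normalised, short-flip-angle 17O MAS intensities with a known dry standard, repeating the measurement because the uncertainty could rival this loss. Confirm framework label by triple-quantum MAS and check damage by 29Si NMR. Then recalibrate using treated powder.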